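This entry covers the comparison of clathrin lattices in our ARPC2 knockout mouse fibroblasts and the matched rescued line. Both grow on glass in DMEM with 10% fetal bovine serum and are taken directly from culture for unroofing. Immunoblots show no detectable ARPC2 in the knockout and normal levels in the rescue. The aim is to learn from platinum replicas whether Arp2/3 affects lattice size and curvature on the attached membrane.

Serum is a concern when Arp2/3 is inhibited with CK-666, because much branched actin persists under that drug in 2–10% serum. These cells lack an essential subunit of the complex. There is no drug to inactivate and no functional complex to stimulate, so use the standard procedure.

1. Keep both lines in complete medium. Starving them would add nothing to the knockout and would itself enlarge flat lattices.
2. Plate them at equal density for equal times, since spreading and adhesion can influence lattices.
3. Unroof by a one-second sonication in ice-cold buffer containing phalloidin, and fix without delay in 2% glutaraldehyde. This exposes the membrane while preserving its actin.
4. Prepare replicas of both lines together, so that drying and coating differences do not resemble a phenotype.
5. Code the images, count flat, domed and spherical lattices, and measure their areas. Coding keeps expectations out of borderline calls.
6. Compare knockout with rescue across independent cultures, because lattices from one cell are not independent. Interpret a consistent difference as a consequence of sustained Arp2/3 loss.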